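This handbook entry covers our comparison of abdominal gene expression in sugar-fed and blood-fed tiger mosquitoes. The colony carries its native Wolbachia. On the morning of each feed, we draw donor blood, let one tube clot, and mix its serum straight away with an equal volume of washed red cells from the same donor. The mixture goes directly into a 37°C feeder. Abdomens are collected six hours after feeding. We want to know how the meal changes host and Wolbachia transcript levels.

A hasty reading would dismiss this comparison as describing only a processed diet and demand another feeding group. That concern applies when serum has been heat-inactivated, typically at 56°C for 30 minutes. Such treatment disables some blood components and can alter host expression and hide a Wolbachia response, so claims about blood then need a matched unheated group. Our serum goes from donor to feeder fresh, and 37°C is simply body temperature. The blood group is already the unheated one, so use the ordinary two-group design.

1. Confirm Wolbachia carriage by PCR, so that a weak signal is not mistaken for inactivity when the symbiont is missing.
2. Feed sugar and blood in parallel to females of the same age and cohort. This keeps rearing history and time of day out of the contrast.
3. Record the donor and preparation time, and keep only engorged females in the blood group, because unfed ones dilute the response.
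4. Collect at least four pools of five abdomens per group at six hours. Use pilot variance to decide whether more are needed, and add a later collection if the duration of the response matters.
5. Deplete ribosomal RNA before sequencing, because poly(A) selection discards most bacterial transcripts. Sequence deeply, since bacteria may supply only about one read in a thousand.
6. Divide Wolbachia reads by host-mapped reads and multiply by one million, which adjusts for library size.
7. Estimate blood versus sugar with confidence intervals for the symbiont and host genes. Treat pools as the replicates and correct for testing many genes.
8. Verify with RT-qPCR as 2^−ΔCt, subtracting the Ct of a stable reference such as RP49 from the groEL Ct. DNA qPCR shows whether bacterial numbers also changed.

Report the outcome as the six-hour response to a fresh artificial blood meal.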